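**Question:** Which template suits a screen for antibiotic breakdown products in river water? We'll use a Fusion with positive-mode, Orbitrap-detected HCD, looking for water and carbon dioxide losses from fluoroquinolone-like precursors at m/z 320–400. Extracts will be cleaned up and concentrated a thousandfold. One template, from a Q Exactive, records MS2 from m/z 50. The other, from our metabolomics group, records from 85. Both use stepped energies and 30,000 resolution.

**Best answer:** People will warn that river water is too dilute, but your enrichment addresses that equally for either template.

Look instead at where your evidence falls: near the top of a window whose bottom you're choosing. Extra coverage isn't always free, because a device set to pass one extreme may pass the opposite one less efficiently.

Those neutral losses give ions at roughly 276–382. If they are attenuated while small fragments survive, you'll have respectable-looking spectra that fail your filter, and you'll report too few breakdown products.

That can happen on a Fusion, where useful HCD detection may extend only to about five times the first mass, probably for reasons of transmission. The Q Exactive's 50 would get you to around 250, and 85 to around 425, so choose the metabolomics template. Results from other labs are inconsistent, so first inject ciprofloxacin at each start, with matching energies and ion filling. If your instrument is affected, absolute signals at 288, 314 and 332 should rise with the higher start. Should any fragments below 85 prove necessary, get them from a second injection.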